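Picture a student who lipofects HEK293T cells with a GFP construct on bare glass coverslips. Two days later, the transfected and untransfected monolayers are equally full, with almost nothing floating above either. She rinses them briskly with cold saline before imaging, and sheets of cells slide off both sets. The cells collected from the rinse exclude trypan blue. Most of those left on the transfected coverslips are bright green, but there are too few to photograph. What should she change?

Most people would coat the glass and wash more gently, and here they would be right.

You will remember that sparse cultures after lipofection can reflect apoptosis. In that case, dead cells accumulate during incubation, specifically in transfected wells, and it is worth giving a caspase inhibitor such as Q-VD-OPh before the complexes and keeping it present. But notice when her cells disappeared. They stayed put until the rinse, they came off alive, and the untransfected cells did the same. She has an adhesion problem, which gives her no reason to block caspases.

So she should cover the glass with 0.1 mg/mL poly-D-lysine for an hour, rinse it thoroughly with sterile water and let it dry. Then she can seed and transfect as before. On imaging day, she should use warm buffer containing calcium and magnesium, pipette slowly against the wall of the well and keep the coverslip wet. A photograph before and after washing will tell her whether the monolayer now holds.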